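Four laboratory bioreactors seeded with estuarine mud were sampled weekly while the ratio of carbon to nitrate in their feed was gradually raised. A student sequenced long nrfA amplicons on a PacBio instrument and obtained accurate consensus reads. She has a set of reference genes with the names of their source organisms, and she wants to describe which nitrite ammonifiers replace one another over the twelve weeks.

**1. The usual approach trains a naive Bayesian classifier on organismal lineages. Why does it falter even with long reads?**

Closely related nrfA genes occur in different phyla, so bootstrap votes divide among conflicting labels and many OTUs remain unclassified Bacteria. Longer reads do not remove that conflict.

**2. How should she prepare the references?**

She should place every gene copy on a protein tree with published clade members, leave ambiguous ones unassigned, and keep environmental clones within clades, padding absent ranks. She then adds the clade at all levels, as in `CladeX_Bacteria;CladeX_Phylum;` and onward to genus. Votes split among phyla can now support one shared clade.

**3. How should she build and check the time series?**

She should use OptiClust at 97%, because greedy clustering may merge distinct sequences and mask their turnover. She can classify representatives at an initial bootstrap cutoff of 50 and plot weekly abundances by clade and deepest supported taxon. Since improved accuracy is unproven, she should measure errors on held-out references, adjust the cutoff, and verify key OTUs on the tree.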